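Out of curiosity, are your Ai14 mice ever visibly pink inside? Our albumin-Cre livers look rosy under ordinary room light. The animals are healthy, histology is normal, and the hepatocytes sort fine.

Pink organs are normal in Ai14 mice when much of the tissue has recombined. The CAG promoter drives very high tdTomato expression, and the protein absorbs green light strongly enough to act as a visible pigment. Albumin-Cre switches nearly every hepatocyte by adulthood, and hepatocytes make up most of the liver's mass, so there is plenty to see under room light. With healthy animals, normal histology and good sorts, you have nothing to fix.

That much fluorescent protein does have a few practical consequences:

- On the sorter, tdTomato can run off scale and spill into neighboring channels. Use your own unstained tdTomato hepatocytes for compensation, and keep dim markers away from PE and its tandems.
- If you ever isolate Kupffer or endothelial cells, some may look weakly positive from engulfed or attached hepatocyte debris. Check them by microscopy before concluding that they have recombined.
- In PFA-fixed frozen sections, native fluorescence is usually ample without an antibody. Start with low laser power and put your weakest co-stain in far-red.
- The color can reveal the genotype at dissection, so have someone else code the samples if scoring needs to be blind.

It also gives you a handy check on the colony. An albumin-Cre animal should have normally colored ears, paws and tail, so a pup that is pink all over has probably inherited an already recombined reporter. Check an ear punch for fluorescence and leave that one out of your breeding.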